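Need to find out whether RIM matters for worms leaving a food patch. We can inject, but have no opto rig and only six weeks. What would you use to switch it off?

I'd use HisCl1, the histamine-gated chloride channel. It silences neurons within minutes, is reversible and needs no equipment, and worms don't use histamine as a transmitter.

Drive it with the gcy-13 promoter, commonly used for RIM, and include SL2::GFP to confirm where it is expressed. Start at about 30 to 50 ng/µl with a fluorescent co-injection marker, avoiding rollers, and keep three lines. Allow two weeks for cloning, two for lines and two for assays. Also ask around today for an existing tdc-1::HisCl1 strain, which could save you a month, though it silences RIC too.

For the assay:

- Add histamine dihydrochloride to 10 mM in NGM cooled to about 55°C, and pour plain plates from the same batch. Seed identical small lawns, since leaving depends strongly on the amount of food.
- Compare transgenic worms and non-transgenic siblings, each with and without histamine.
- Let 10 to 20 young adults settle for 30 to 60 minutes, then count leaving events per worm on the lawn for 30 minutes. Aim for six or more plates per group over three days, scored blind.
- Check that silencing works by touching the worm's anterior. Without RIM's tyramine, they should keep swinging their heads while backing up.
- Record speed and reversals too, because RIM affects both and that alone could alter leaving.

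Pilot the lawns with N2 while you clone. It rarely leaves good food, so you'll need a thin or depleting lawn to detect a decrease.

Normal leaving in the gcy-13 lines wouldn't exclude RIM, since other neurons may compensate, so run the tdc-1 strain alongside if you get it. If only that strain shows an effect, a later test is to knock down its HisCl1 in RIM with sense and antisense RNA, checking that RIC keeps its expression. Restored behaviour on histamine would implicate RIM.

Order tdc-1 and tbh-1 mutants now as your fallback. A phenotype in tdc-1 alone points to tyramine, and so probably RIM, although a negative leaves its glutamate and gap junctions untested. If your assay needs to run overnight, tetanus toxin or caspase ablation under the same promoter is a good drug-free alternative, at the risk of developmental compensation.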